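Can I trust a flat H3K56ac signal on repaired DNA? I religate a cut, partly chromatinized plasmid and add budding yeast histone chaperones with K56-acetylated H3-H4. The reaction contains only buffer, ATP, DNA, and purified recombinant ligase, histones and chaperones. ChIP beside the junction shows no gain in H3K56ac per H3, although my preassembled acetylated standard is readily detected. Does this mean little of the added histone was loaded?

An H3K56ac ChIP signal reflects what was deposited minus what was removed. In living yeast, sirtuins appear to erase the mark at a repaired break so quickly that deposition stays hidden unless they are inhibited with nicotinamide. Your reaction, however, is built from purified components and contains neither a sirtuin nor the NAD+ that sirtuins require. An inhibitor would have nothing to act on. Read the ratio as usual, against its starting value: little or no acetylated H3 was stably loaded near the junction. Go ahead and troubleshoot the assembly reaction.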